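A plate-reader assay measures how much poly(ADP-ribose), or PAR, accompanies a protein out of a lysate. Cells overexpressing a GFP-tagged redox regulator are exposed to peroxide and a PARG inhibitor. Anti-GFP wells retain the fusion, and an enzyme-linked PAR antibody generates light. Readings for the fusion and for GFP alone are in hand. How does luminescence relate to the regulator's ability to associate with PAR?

For simple binding, signal above background is proportional to B × P/(Kd + P), where B is captured protein, P is free PAR and Kd is the dissociation constant.

However, the cells make both partners, and overexpression can lower P, as excess CHD6 does. PARG inhibition only slows degradation. As P approaches zero, even a good binder gives no light.

Therefore, first compare total PAR induction in fusion and GFP-only cells. If it collapses, set P yourself: incubate extracts with immobilized biotin-PAR and blot for retained GFP, including biotin-only, GFP-only and known-binder controls.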